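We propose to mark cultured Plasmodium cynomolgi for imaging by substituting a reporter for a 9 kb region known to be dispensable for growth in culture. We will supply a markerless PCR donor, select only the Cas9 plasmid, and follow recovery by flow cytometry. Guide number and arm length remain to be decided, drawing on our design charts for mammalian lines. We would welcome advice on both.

Review. The obvious fear is that so large a deletion will stop growth, but the region is known to be dispensable. I am more concerned that the charts were drawn for a different class of cell. Such aids treat the habits of their original subjects as universal, and make new subjects seem more alike than they are. Materials scientists meet this when cast gelatin gels lead them to overestimate the stiffness of bath-printed ones, probably because melted bath particles leave holes.

Here the charts supply the mammalian penalty for placing arms far from a cut. I suspect they will understate what one guide can do and steer you into unnecessary construction. In the related P. knowlesi, that penalty grows only gradually, probably because Plasmodium has no canonical end joining to compete with donor repair. At 5 kb per side, roughly a seventh of survivors are edited with 400 bp arms, and about half with 800 bp arms.

Those figures are thinly supported and may not hold in your species. I recommend a pilot with one central guide and arms of at least 800 bp. Measure the fluorescent fraction after recovery, because a junction band cannot tell you how common the edit is. If it approaches half, screen 8 to 12 clones. Consider a second guide only if the long arms leave it impractically low.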